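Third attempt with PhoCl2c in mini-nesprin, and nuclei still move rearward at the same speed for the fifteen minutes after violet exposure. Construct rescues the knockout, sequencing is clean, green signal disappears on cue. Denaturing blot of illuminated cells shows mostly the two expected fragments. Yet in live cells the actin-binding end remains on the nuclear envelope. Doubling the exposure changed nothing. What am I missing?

Most likely the protein is cleaved but hasn't come apart. Violet light breaks the PhoCl backbone, but the short C-terminal peptide must still slip out of the barrel, and you can't count on tension to pull it out quickly. Green loss reports photoconversion, and SDS separates the fragments for you, so neither demonstrates release in cells. More light won't speed that step.

I'd consider these causes, in order:

1. The barrel is still holding the peptide and transmitting force. Release takes minutes at best, is incomplete and depends on the fusion context. Flexible linkers of 10 to 15 residues on both sides, another insertion site or the faster-dissociating PhoCl2f may help.

2. The fragments separate, but the freed end stays bound to perinuclear actin or partners such as FHOD1, while the uncleaved minority keeps moving the nucleus. Use the lowest expression that rescues, so fewer intact links survive.

3. The freed end stays attached through neighboring nesprins, bridging the cut. Move PhoCl closer to the transmembrane segment, on the cytoplasmic side, so that nearly the whole cytoplasmic portion is released.

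The quickest test is to illuminate, add about 1 µM latrunculin B and watch the actin-binding end. If it leaves the envelope as actin disassembles, but stays in unlit cells, that favors the second cause. If it remains, immunoprecipitate one end from a mild, unheated lysate and blot for the other. Recovering both cleaved fragments supports the first or third cause. Check the red channel too, if it's free, since lingering photoconverted red signal at the envelope suggests the peptide is still in the barrel.

Before recloning, illuminate 30 to 60 minutes before triggering nuclear movement, alongside unlit cells and an illuminated noncleavable control. If movement now fails, your fifteen-minute window was probably too short.

If release remains poor, I'd switch to AsLOV2-Zdk2, which holds about 10 pN for minutes in the dark and separates under weak 458 nm pulses. Coexpress the actin-binding half ending in mCherry-AsLOV2 and the KASH half starting with Zdk2-YPet. Use slow-rebinding V416L and keep pulsing, since links reform. Image at 514 and 561 nm, because 488 nm activates it. It may not hold nesprin's load, so confirm rescue in the dark.

Alternatively, replace PhoCl with a TEV site and use an inducible protease. You lose speed and easy spatial control, but no barrel holds the ends together. Screen any new version for loss from the envelope before tracking nuclei.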